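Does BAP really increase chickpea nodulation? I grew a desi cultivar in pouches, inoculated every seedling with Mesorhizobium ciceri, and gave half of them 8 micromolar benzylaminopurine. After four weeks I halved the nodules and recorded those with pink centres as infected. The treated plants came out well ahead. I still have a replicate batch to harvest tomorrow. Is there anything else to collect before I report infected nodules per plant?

Best answer: Collect stained sections, including from the pink ones. BAP can give chickpea pseudonodules that mature with pink centres and peripheral vascular bundles yet contain no rhizobia, so your increase could be false. Section tomorrow's structures centrally and stain with 0.05% toluidine blue at pH 4.4. Count one as infected only if it has large central cells with dark purple contents, ignoring stained walls. Several sections showing only smaller cells with unstained interiors mean it is uninfected. Evidence for this pinkness is limited, so also examine uninoculated, BAP-treated plants of your cultivar.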